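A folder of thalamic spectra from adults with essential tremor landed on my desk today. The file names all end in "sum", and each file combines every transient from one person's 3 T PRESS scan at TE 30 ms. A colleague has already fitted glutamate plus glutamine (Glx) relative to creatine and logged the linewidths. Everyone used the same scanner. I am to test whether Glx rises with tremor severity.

The word "sum" makes me pause. With GABA/glutathione HERMES at TE 80 ms, the sum spectrum is tempting because nothing is discarded or subtracted. Even so, its adult Glx tends to show a higher coefficient of variation than the GABA difference spectrum's, and it can move with linewidth. Both can shuffle people relative to short-TE PRESS, which a scale factor cannot undo. Reports are not unanimous, so with such files I would check variability and agreement locally.

These files, though, are unedited PRESS at 30 ms. Here "sum" just means that repeated transients were combined in the normal way. There are no editing conditions and no long-TE estimate standing in for another measure.

I will therefore use the fitted values. While blind to severity, I will screen for artefacts and poor fits. Then I will plot Glx against tremor score, calculate a Spearman correlation controlling for linewidth, and report it with a confidence interval. No refitting or conversion is called for.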